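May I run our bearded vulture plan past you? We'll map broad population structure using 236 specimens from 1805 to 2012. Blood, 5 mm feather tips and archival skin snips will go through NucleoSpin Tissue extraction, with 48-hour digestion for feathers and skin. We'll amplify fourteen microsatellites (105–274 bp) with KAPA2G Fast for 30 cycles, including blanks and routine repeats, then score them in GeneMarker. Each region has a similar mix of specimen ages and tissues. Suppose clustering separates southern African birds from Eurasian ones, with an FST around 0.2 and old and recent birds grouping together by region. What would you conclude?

Let's walk a specimen through the process and ask what could invent a geographic split. Old skins may carry arsenic, tanning agents or glue, feathers bring melanin, and blood may bring anticoagulant. Several of these inhibit PCR, but the silica column removes much of that material, and what remains mostly causes weak or failed reactions. The long digestion frees DNA from keratin and should add little damage compared with a century in a drawer. The column then loses some of the shortest fragments, most of which couldn't span even our 105 bp target.

That leaves us with scarce, broken template going into a fast PCR, so our main risk is allele dropout, particularly near 274 bp. Polymerase stutter could add some miscalls in GeneMarker. Heterozygotes would then look homozygous, lowering observed diversity and perhaps nudging FST upward. But to create an FST of 0.2, errors would have to favour different alleles in different regions across many loci. Our regions have similar mixes of ages and tissues, and old birds cluster with recent ones from the same place. If degradation drove the clustering, we would expect grouping by age or tissue instead.

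We also have handling to consider, since museum surfaces and tools can transfer DNA between skins. Blanks catch laboratory contamination but miss what happened in the drawer. Still, that would tend to produce extra alleles or unrepeatable genotypes, and it couldn't explain the same split in recent birds.

We can therefore conclude that southern African and Eurasian bearded vultures are substantially differentiated, consistent with restricted gene flow, and that the split was already present in the historical samples. Drift in a small southern population may contribute to its size, so the FST alone doesn't date the separation or settle subspecies status, but the broad population structure stands.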